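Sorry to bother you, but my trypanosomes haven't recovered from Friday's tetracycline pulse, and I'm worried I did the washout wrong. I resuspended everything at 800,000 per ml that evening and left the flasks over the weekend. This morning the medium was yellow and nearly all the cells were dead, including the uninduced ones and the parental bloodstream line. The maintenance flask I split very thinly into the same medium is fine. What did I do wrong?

Your washout was probably fine, and the cultures almost certainly overgrew. Bloodstream forms double every six to eight hours and crash above a few million per ml, so from 800,000 they would have run out of room on Saturday. The dead parental and uninduced cells argue against tetracycline, and the healthy thin flask clears the medium. It's an easy mistake to make.

1. Check a dead flask under the microscope for bacteria or yeast, in case a shared wash solution was contaminated. If there are none, put it down to density.
2. Restart from healthy cells of the right line, or thaw a vial. Don't rescue the survivors, as they are stressed and may be unrepresentative.
3. Repeat the pulse early in the week, wash two or three times in warm tetracycline-free medium, and reseed at 100,000 per ml. Count and dilute daily to stay below about 1 to 1.5 million.
4. If it must run from Friday evening to Monday, seed at about 1,000 per ml, since they can grow several hundredfold. Set up a second flask at 10,000 for the induced cells, which may lag, and use larger volumes if you need more cells.

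This run says nothing about whether they can recover from the knockdown. If only the induced cells fail to regrow within three days next time, carryover may be prolonging it, as the routine 1 microgram per ml tetracycline can be a large excess. Then try doxycycline, which may be more consistent at low doses. The dose depends on the line, so titrate around 0.3 ng per ml and use the lowest that gives the full effect.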